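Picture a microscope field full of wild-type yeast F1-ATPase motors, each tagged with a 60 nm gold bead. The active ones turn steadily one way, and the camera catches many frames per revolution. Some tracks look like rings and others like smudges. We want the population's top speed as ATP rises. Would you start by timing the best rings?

Do that with this preparation and your answer lands about a fifth below the one you get when power spectra select and measure the beads. Many smudges are real rotors. You cannot just time their angles too, because noise throws the track across the center and turns go missing.

Instead, remove bead pairs and jumping tracks, and write each remaining position as x + iy. Its two-sided power spectrum separates forward power, F, from reverse power, R. Above the drift frequencies, calculate sum(F − R)/sum(F + R). Start by requiring 0.15 overall and 0.2 during spinning, and check false positives without ATP. Fit a Gaussian to F − R over the longest spinning stretch, requiring it to hold at least 80% of the area. Its center is the rotation rate.

A student asks, "Why do the rings read low, and would another explanation change your advice?"

Probably our eyes favor slower beads, though the two ways of calculating speed could contribute. Either way, spectra admit many more motors and give a more precise maximum. Use them for this population.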